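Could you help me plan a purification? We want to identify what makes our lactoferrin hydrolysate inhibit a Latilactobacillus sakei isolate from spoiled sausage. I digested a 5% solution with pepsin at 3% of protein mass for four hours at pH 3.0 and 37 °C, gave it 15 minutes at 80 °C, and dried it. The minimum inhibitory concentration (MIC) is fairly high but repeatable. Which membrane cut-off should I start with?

Remake the starting material before choosing a membrane, because you may have damaged what you hope to find. Heat can weaken these digests something like twentyfold. Lactoferricin survives it, but your activity may come from other components. Support for that figure is limited, so measure the effect yourself.

1. Run three separate digests and halve each. Heat one half as usual. Bring the other gradually to a stable pH 8.0 with 1 M NaOH, stirring and applying no heat.
2. Equalise pH and salt, freeze-dry both whole, and look for surviving lactoferrin by SDS-PAGE.
3. Determine MICs on a starting-protein basis with a single endpoint. Include intact lactoferrin and an enzyme blank with matching salt.
4. If heated MICs are consistently at least four times the unheated ones, purify from unheated material. A twofold gap proves nothing.
5. Only then try a 10 kDa membrane, assaying the retentate, filtrate and their recombined mixture against the whole digest. Keep everything, since the small peptides alone may be inactive.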